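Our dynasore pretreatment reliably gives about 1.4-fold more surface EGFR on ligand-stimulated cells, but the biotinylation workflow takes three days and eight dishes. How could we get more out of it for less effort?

Switch to flow cytometry, which gives you surface EGFR from a 24-well plate in an afternoon. Starve the cells, pretreat with 80 µM dynasore or DMSO for 30 minutes without serum, and stimulate for 0, 5, 15 and 30 minutes in triplicate. Chill, detach with cold EDTA, and stain on ice with a viability dye and a conjugated ectodomain antibody that doesn't compete with EGF, so avoid cetuximab, 225 and 528. If the cells detach poorly, fix without permeabilising and run an on-cell ELISA.

Express each arm relative to its own unstimulated value, because 1.4-fold may already be complete protection. If ligand removes 30% of surface receptor, a perfect block gives only about that much. In that case, widen the window with 100 ng/mL EGF for 30 minutes. If dynasore-treated cells also lose substantial receptor, try 30 µM Dyngo-4a.

For a larger effect, measure uptake directly with a five to ten minute pulse of fluorescent EGF followed by a cold acid wash. Its low background makes inhibition much easier to see.

Keep biotinylation as your independent confirmation, scaled down to six-well plates if the signal allows. Capturing EGFR on an antibody-coated plate and detecting with streptavidin-HRP replaces both the pulldown and the blot. Any saved input lysates can also give you total EGFR, phospho-EGFR, phospho-Akt and phospho-ERK without another dish.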